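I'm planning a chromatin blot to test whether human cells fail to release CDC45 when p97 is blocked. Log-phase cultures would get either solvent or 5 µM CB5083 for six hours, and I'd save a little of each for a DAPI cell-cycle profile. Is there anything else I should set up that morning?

Yes, set up an EdU chase. Your profiles will look alike even though CB5083 depresses replication and leaves S-phase cells far behind, so the stronger band will probably reflect stalled forks too.

Before dosing, pulse sister cultures with 10 µM EdU for 20 minutes and wash. Collect them at dosing, at six hours, and at roughly eight, when controls finish replicating. Score undivided EdU-positive cells as (mean DAPI − G1 peak)/(G2 peak − G1 peak). Compare the drug's gain with the solvent's, and put that delay beside the blot before making any claim about release.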